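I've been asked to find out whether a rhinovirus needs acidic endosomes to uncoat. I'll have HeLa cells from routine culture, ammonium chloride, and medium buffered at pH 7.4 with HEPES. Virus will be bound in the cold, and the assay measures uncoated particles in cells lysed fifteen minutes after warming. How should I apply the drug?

Acidic medium would weaken ammonium chloride, but the buffer takes care of that.

The easy choice is to leave the drug on until harvest, which resembles experiments where a response wears off under prolonged treatment. With one picornavirus, continuous ammonium chloride leaves final yield normal, although first adding it during exponential growth sharply lowers it. A negative result there needs several addition times.

But that trap requires a long exposure before the step being tested. My cells have never seen the drug, it raises vesicle pH within minutes, and everything ends at fifteen minutes. Uncoating will meet a fresh challenge, and I'm claiming nothing about later steps.

So I'll use the ordinary schedule. I'll warm the cells in medium containing 20 mM ammonium chloride, leave it on until lysis, and compare uncoating with that in cells warmed in drug-free medium.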